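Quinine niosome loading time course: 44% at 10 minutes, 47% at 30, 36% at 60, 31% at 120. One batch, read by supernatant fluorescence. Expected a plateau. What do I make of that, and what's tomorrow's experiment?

It looks like fast loading followed by leakage as the pH gradient, assuming you use one, runs down. One batch is only suggestive, though, and quinine fluorescence varies with pH and is quenched by chloride.

Tomorrow, split a fresh batch between your current temperature and room temperature, since heat can drain a niosome's gradient. If you already load unheated, go about 15 °C lower. Sample at 5, 10, 20, 30, 60 and 120 minutes, alongside no-gradient and vesicle-free controls. Read supernatants, lysed pellets and matched standards in 0.05 M sulfuric acid.

If pellet quinine falls as supernatant quinine rises, the leak is real, so load cooler or stop at 15 to 20 minutes and chill. Try both less and more cholesterol if it persists. If the decline disappears in acid, suspect the original readout.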